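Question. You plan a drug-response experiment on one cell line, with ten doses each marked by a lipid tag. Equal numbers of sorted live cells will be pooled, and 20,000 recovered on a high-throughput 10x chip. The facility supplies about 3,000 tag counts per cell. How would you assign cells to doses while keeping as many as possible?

Model answer. Dying cells at high doses are the obvious concern, but equal numbers of live cells enter the pool. More important is that each observation faces nine chances of a false positive. If any one marks it as exceptional, infrequent errors create many exceptions. Likewise, viral RNA from artificial bloodmeals can look too diverse because scattered damage, probably oxidation, is counted as mutation.

Here a false second tag would turn a usable cell into a discarded doublet. HTODemux and GMM-Demux can do this increasingly as counts rise from hundreds to thousands, probably by reading contamination as signal.

Being far above 100 counts per cell, I would use deMULTIplex2 or CellBouncer's demux_tags and request no further reads. At 0.4% per 1,000 cells, total doublets should be 8%, and nine-tenths will span doses, giving 7.2%. I would compare the calls with that figure in both directions, since a shortfall suggests doublets passing as singlets, and also check for excess unassigned cells.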